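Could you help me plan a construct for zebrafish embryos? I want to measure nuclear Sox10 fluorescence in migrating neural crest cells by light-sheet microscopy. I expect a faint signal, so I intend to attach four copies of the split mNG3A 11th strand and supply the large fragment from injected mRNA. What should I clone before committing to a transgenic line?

Check first that repetition pays. On H2B in HeLa cells, quadrupling the native strand adds only about a third more light, though embryos may differ. Compare one and four copies on Sox10, matching injection amounts and normalizing to a co-expressed fluorophore. If the signal more than doubles, keep the native array. Otherwise, replace each repeat's Asp-Met-Met tail with one or two aspartates, with or without tyrosine at position 12. Test these four-copy arrays alongside the original, and raise your line from the brightest that improves on it without clumping.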